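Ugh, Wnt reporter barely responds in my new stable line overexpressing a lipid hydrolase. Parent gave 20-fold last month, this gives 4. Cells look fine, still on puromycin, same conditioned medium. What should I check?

First, rerun the parent and new line side by side, because conditioned medium can lose a lot of activity in a month. In one plate, give both control medium, a dilution series of your Wnt medium, and CHIR99021 at about 3 and 10 µM, which activates the pathway below the receptors. Match cell density, leave out puromycin, and read at 16 to 24 hours. Look at raw counts as well as fold changes.

1. If the parent is now weak with Wnt but fine with CHIR, the medium has faded. Make a fresh batch or use recombinant Wnt3a at about 100 ng/mL.

2. If the new line is weak with both, suspect reporter silencing or a clonal quirk. Puromycin only maintains the construct carrying that resistance. Transfect fresh TOPFlash with a Renilla control, and if that responds normally, reselect for the reporter or rederive the line as a pool.

3. If induced counts are similar but the baseline is higher, the ratio is misleading you. A fivefold rise in background would explain the entire drop. Check whether your normalizer changed, and use FOPFlash to see whether the extra signal depends on TCF.

4. If only the new line's Wnt response is weak and CHIR works normally, the hydrolase may really be acting at the ligand or receptor. Wnt needs its lipid modification to bind Frizzled, which is how Notum inactivates it, and altered membrane lipids can also affect LRP6 signaling. Incubate Wnt medium on each line for a few hours, then transfer it to parental reporter cells. Lost activity points to ligand inactivation or depletion. If it survives, blot for phospho-LRP6 after one to two hours of stimulation.

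Before calling it a hydrolase phenotype, you'll want an empty vector line and a catalytically dead version selected the same way, ideally as pools or several clones. If the results stay murky, express the enzyme transiently or inducibly in the parent, which avoids weeks of selection and adaptation.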